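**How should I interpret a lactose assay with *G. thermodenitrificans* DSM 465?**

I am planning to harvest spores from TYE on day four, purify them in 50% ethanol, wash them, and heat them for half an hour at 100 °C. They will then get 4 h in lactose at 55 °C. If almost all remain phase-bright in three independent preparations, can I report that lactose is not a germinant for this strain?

**Best answer:** No, because that is the result your preparation produces even though DSM 465 responds to lactose. Ethanol activates its spores, and so does heat, but ethanol followed by heat leaves practically no germination in lactose or glucose. Three replicates would just repeat the artefact. One possible reason is that ethanol makes the germination machinery heat-sensitive, but using a single activation works whatever the cause.

Keep the day-four harvest, with sporulation at 55 °C and 250 rpm. Your purification should be one water wash, 1 h in 50% ethanol at 25 °C, and four water washes without Tween. Save the 100 °C treatment for batches washed only in water.

For the assay, use 100 mM lactose in 25 mM HEPES, pH 7.4, with spores at OD600 0.4–0.6. Tally 100–150 spores per preparation, including grey ones with the dark as germinated. Expect a clear response, though not necessarily from every spore. Delete the half hour of heating and report the lactose result from three unheated preparations.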